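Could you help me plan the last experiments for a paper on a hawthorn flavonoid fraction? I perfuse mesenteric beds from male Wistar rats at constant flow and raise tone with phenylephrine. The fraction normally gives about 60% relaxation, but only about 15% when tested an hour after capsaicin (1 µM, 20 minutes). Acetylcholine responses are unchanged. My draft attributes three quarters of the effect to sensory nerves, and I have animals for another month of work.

Your one-hour interval stands out, because by then the CGRP released by capsaicin can have shut down nearly all stimulated endothelial nitric oxide (NO) production. Acetylcholine keeps working through substitute prostanoids and continuing hyperpolarization. If your fraction needs NO, much of that three quarters could be endothelial. This mechanism rests on one laboratory's work, so begin by checking it on your rig, pairing each treatment with a time-matched vehicle.

Give priority to isolating NO-mediated relaxation, before capsaicin and an hour afterwards. Use companion beds, as high potassium excites nerves. Run 10 µM indomethacin for 15 minutes and leave it in, otherwise prostanoids will conceal the loss. Raise tone with 70 mM KCl substituted for equimolar sodium, then deliver 100 nM acetylcholine for one minute. Also deliver 300 nM SNAP, an NO donor, for two minutes. If only acetylcholine weakens, report an endothelial treatment effect and retain those beds.

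Next, return to phenylephrine and test your fraction with and without 100 µM nitro-L-arginine, allowing at least 45 minutes. Keep indomethacin present, because prolonged NO synthase blockade recruits prostanoids too.

Then repeat your capsaicin comparison under both inhibitors at equal tone, and calculate vehicle percentage relaxation minus capsaicin percentage relaxation. A surviving gap supports nerve involvement. If it closes, either NO loss explains your finding or nerves and NO operate in series.

Finally, seek evidence that needs no capsaicin pretreatment. Try the fraction with the antagonist CGRP(8–37) at 300 nM. Alternatively, paint the superior mesenteric artery with 10% phenol and test seven days later against shams, confirming that CGRP still dilates and capsaicin does not. Remember that phenol damages sympathetic fibres as well.

I would not rely on extending washout, since NO synthase expression declines by three hours. For now, change the draft to "capsaicin-sensitive" and name both possible mediators.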